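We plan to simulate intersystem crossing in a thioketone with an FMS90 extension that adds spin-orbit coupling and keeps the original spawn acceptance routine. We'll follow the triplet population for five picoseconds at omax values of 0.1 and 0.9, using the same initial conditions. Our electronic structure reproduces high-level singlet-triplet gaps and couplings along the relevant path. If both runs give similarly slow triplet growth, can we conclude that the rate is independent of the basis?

Most referees would first blame a slow rate on poor gaps or couplings, but your high-level comparison covers that.

What I'd question is the use of two extremes to vouch for everything between them. That works if the response runs in one direction. When a single control sets both a minimum and a maximum that candidates must satisfy, each extreme can shut them out for its own reason. The ends may then agree while both differ from the middle.

Your inherited routine has such a control. At 0.9, triplet children may be refused as too unlike their singlet parents, and at 0.1 as too like functions already present. Either would leave less basis to receive population. That slowing is established for a conical-intersection model and is only a suspicion for spin-orbit transfer, but your two runs couldn't distinguish slow crossing from two underestimated rates.

So the conclusion wouldn't follow. A child's overlap with its parent must exceed omax at the spawning point, and its overlap with existing functions must be under that same omax after back-propagation. Neither end is a converged limit. Run 0.4, 0.5 and 0.6 from identical initial conditions, recording accepted spawns and the reason for each rejection. If the extremes are losing useful children, triplet growth should be faster in these runs. Report the middle-range rate if it is stable, and if it isn't, edit the routine to vary the two criteria separately.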